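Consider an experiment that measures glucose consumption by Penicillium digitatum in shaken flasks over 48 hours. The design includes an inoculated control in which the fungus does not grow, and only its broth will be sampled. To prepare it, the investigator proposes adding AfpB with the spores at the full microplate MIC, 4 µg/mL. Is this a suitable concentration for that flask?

A plate MIC can mislead when a fraction of it is meant to leave mycelium for harvest. In shaken flasks, AfpB can prevent measurable growth of P. digitatum at one sixteenth of that value, as is known for at least one strain. Experiments that need biomass therefore take their dose from flask growth.

This control, however, is meant to contain no growth. Greater potency would give exactly the intended outcome, so there is no reason to search for a lower dose. Add 4 µg/mL at inoculation and sample the broth alongside the growing cultures.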